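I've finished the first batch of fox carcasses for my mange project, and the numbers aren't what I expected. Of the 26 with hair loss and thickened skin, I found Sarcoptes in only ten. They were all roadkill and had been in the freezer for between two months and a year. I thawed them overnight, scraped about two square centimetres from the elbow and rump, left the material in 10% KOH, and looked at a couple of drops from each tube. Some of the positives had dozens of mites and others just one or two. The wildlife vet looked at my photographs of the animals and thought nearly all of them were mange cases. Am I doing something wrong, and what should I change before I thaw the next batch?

Most likely you are losing mites by examining only a couple of drops. They settle in the tube, and your counts of one or two suggest you are near the detection limit. Digest in 10% KOH at about 37°C for a few hours, until hair and crust break down, then spin at about 500 g for five minutes. Read all the sediment at 40× to 100×, counting eggs and fragments too.

The other likely cause is that some foxes carry very few mites, since chronic or strongly allergic cases can have severe lesions with little to find. Take four or five sites, adding the ears, hocks and tail base, and scrape deeply at lesion edges and under crusts, or digest excised skin. Freezing is unlikely to matter, because mites stay recognisable.

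Before thawing more, spin down any leftover material from the 16 negatives. If several turn positive, the drops were the problem. If not, resample a few of those carcasses more widely, if you still have them.

From each new fox, keep lesional skin frozen for PCR and a piece in formalin for histology. These can help resolve persistent negatives, some of which may have other skin disease that looks identical in photographs. Report those as suspected mange, and record the method used for each batch so your detection rates remain interpretable.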